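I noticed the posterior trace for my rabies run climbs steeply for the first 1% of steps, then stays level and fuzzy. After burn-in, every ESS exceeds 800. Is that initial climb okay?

Yes, that climb is normal. The chain starts from a tree and parameter values that fit poorly, then moves quickly to the region of high posterior probability. A level, fuzzy trace afterwards is just what you want, and ESS values above 800 are well beyond the usual threshold of 200.

The standard 10% burn-in removes the climb with plenty to spare, so there's no need to run longer. If you haven't already, confirm that a second seed settles on the same estimates, as is routine before publication. Then go ahead and summarise, remembering to set the burn-in in TreeAnnotator too, since it doesn't carry over from Tracer.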